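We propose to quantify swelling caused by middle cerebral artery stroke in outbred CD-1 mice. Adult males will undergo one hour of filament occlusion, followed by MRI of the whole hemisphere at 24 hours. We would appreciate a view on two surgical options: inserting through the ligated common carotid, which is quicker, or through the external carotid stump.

Review. The quicker option sacrifices a structure that may serve more than the target. Whenever that happens, the combined loss tends to be attributed to the target alone. A yeast DNA-binding complex mutated to prevent ATP hydrolysis, for instance, can also lose its grip on DNA, exaggerating the need for hydrolysis.

Here the common carotid may sustain the posterior cerebral artery, as it does in about half of C57BL/6 mice. Whole-hemisphere swelling would then overstate the middle cerebral contribution.

I favour the stump. Carotid closure in C57BL/6 can add hippocampal and thalamic infarcts, roughly doubling lesion volume, although laboratories do not all agree and CD-1 mice may differ. Keep the common carotid open throughout, tie the pterygopalatine during occlusion to reduce collateral supply, and start with a 1.5 mm coating to avoid covering the posterior artery's origin. Allow an extra 10–15 minutes. Pilot both routes, sizing filaments for these mice, and check the posterior MRI slices before committing.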